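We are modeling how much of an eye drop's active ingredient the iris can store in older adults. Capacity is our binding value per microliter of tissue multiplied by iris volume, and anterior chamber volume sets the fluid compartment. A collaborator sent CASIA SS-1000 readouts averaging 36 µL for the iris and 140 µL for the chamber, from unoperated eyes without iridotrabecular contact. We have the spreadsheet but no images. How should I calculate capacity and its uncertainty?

Use about 39-39.5 µL for the iris and about 139 µL for the chamber, and identify both as adjusted estimates. The instrument's automatic contours commonly leave off the iris root, hidden by pigment, and the pupil border, confused with the lens. Adding 3-3.5 µL allows for that tissue, whereas the chamber needs only a 1% reduction. Because capacity scales directly with iris volume, the raw figure would understate it by roughly 8%, no matter how many eyes were averaged.

With binding value B, take about 39 × B as your central capacity. Rerun the model from 36 × B to 44 × B, covering additions of 0-8 µL, since the omission differs among eyes. Vary B over its own uncertainty too.

These allowances rest on limited evidence from older adults with diabetes and one software version. If your collaborator's software or population differs, or your conclusion changes within that range, ask them to retrace some eyes from ciliary body junction to pupil border. Then substitute their mean increase for the default allowance.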